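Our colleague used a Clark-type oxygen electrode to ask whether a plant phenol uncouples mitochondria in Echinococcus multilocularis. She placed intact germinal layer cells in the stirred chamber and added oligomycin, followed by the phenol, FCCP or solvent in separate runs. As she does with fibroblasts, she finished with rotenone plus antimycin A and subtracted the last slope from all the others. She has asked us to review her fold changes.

The subtraction needs checking, whichever instrument measures the oxygen. Limited evidence suggests that these cells can resist both inhibitors yet respond to uncouplers, so the last slope may include mitochondrial respiration. Removing it would make her fold changes unstable. She should compare the inhibitors with solvent, verifying the stocks on fibroblasts. If parasite respiration does not fall, she should skip that subtraction and calculate (rate after − rate before) / rate before around each test addition, ensuring that the starting rate well exceeds cell-free drift. A rise beyond solvent, together with loss of membrane potential by TMRE staining, supports uncoupling.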